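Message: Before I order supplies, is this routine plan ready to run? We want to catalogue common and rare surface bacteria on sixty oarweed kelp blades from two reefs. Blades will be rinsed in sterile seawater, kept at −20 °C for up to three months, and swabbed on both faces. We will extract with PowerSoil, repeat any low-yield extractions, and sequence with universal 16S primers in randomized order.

Reply: My hesitation is that two mechanical steps come before any separation of the passengers from their host, and the assay recognizes both. Once host contents are released and everything is lysed together, the two kinds of DNA compete for the same sequencing capacity.

Your swabs will injure the kelp's outer cells, probably picking up chloroplasts, and bead-beating soil kits tend to deliver more chloroplast reads. The rare bacteria you want would be the first lost from the catalogue. Repeating low-yield extractions could also favour preparations rich in host material over clean ones.

I would switch to washing, which can give fewer chloroplast reads even after three months frozen. Remove holdfasts and growth zones, cut 1.5–5 g into similar pieces, and cover with sterile phosphate-buffered saline containing 1% BFR Peroxyvir to loosen the biofilm with detergents and enzymes. Shake at 180 rpm for two hours at 25 °C. Centrifuge at 300 × g for 15 minutes, discard the debris, and centrifuge the supernatant at 10,000 × g for 10 minutes at 4 °C.

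Try the bead-free QIAamp Fast DNA Stool kit on the pellet, and drop your yield rule, because kelp sequencing depends more on getting rid of inhibitors. Few species have been tested, so before ordering for sixty, sequence triplicate pieces with reagent blanks. Look for undiluted amplification and around 5–10% chloroplast reads.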